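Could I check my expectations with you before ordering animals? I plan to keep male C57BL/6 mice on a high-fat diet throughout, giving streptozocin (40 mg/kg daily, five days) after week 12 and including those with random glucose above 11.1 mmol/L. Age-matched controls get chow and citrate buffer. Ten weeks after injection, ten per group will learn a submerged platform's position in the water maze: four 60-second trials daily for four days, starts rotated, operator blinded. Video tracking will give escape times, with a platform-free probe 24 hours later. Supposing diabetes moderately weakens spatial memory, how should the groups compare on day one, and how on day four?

Let's start with what the mice know. On the first trial, neither group knows where the platform is, so memory gives no advantage and many will time out. A memory difference can emerge only as they gain experience.

Now we ask what else differs between the groups. Escape time depends on swimming speed, and our diabetic mice may be heavier or less fit. That wouldn't cancel against chow controls, and the 60-second ceiling could hide it early on. But turning a 20-second escape into 35 seconds through speed alone requires swimming about 40% slower. As a rough estimate, we might see slowing of up to 10 to 20%, adding only two to five seconds. Our tracking already supplies speed and path length to check this.

Could they fail to see the cues? Ten weeks of diabetes can cause subtle retinal changes, but these pigmented mice are resistant to diabetic cataract and should still see large room cues. A visible-platform session after the probe would confirm that cheaply.

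So we expect similar groups on day one, roughly 45 to 55 seconds, with perhaps a small gap in the later trials. By day four, both should improve, but controls more, to roughly 20 seconds against 30 to 40 in diabetic mice, whose paths should also be longer. In the probe, diabetic mice should spend less time in the target quadrant. With these controls, that difference describes the combined diet and streptozocin model.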